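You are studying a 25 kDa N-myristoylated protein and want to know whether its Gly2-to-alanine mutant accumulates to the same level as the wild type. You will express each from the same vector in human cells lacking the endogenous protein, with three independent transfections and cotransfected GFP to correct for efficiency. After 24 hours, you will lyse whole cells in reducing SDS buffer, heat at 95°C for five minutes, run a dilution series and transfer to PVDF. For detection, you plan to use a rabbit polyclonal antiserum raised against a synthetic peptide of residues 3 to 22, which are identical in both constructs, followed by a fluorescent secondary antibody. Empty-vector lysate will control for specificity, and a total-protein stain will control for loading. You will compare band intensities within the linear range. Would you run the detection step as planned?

Losing myristate can move a protein from membranes into the cytosol, which would worry me if I were using a mild extraction. Heating whole cells in SDS should recover both forms. GFP accounts for transfection, the total-protein stain for loading, and the dilution series for saturation. A 25 kDa protein should also be retained well on PVDF with or without one small lipid.

That leaves the assumption that a molecule of either form gives the same signal. Residues 3 to 22 are identical, but are they presented identically? In the wild type, the initiator methionine is removed and Gly2 carries a fourteen-carbon chain, immediately beside the sequence my antibodies recognize. The mutant lacks that chain, as did the immunizing peptide. The amide linkage survives heat and reducing agent, so the difference is still there on the blot. Once much of the SDS has left during transfer, the chain could lie against neighbouring hydrophobic residues or hold that segment against the PVDF, hindering antibody access.

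A polyclonal serum against the whole protein would dilute such a local effect across many sites. Mine covers only twenty residues and may be dominated by one or two epitopes. If these lie near residue 22, there may be little problem, but if they lie near the lipid, the wild type could be substantially undercounted. Equal amounts would then look like greater accumulation of the mutant, and a real fall in mutant abundance could look like no change. The empty-vector lane would still be clean, and both dilution series would still be linear, so I would get no warning.

I do not know that this serum is biased, but any bias would track exactly the difference I am testing. I would therefore change the detection step and quantify with an antibody against a region far from the N terminus, keeping the rest of the design. If none were available, I would put the same small C-terminal tag on both constructs to provide that distant epitope.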